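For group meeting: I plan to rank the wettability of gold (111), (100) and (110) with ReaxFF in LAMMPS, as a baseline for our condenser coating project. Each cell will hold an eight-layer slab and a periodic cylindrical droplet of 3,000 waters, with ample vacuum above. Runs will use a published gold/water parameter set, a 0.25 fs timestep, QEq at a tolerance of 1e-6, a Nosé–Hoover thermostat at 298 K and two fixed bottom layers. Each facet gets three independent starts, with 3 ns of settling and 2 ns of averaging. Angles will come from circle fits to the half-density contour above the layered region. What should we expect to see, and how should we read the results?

Clean gold should be strongly wetted, so we might get low angles or spreading films on all three facets. The much higher angles seen on gold in air largely reflect adsorbed organics. If a droplet keeps spreading or meets its periodic image, we have no equilibrium angle to rank, however good the circle fit looks.

Much of the setup seems safe. The cylinder largely removes line tension, 0.25 fs resolves the O–H motion, and the fixed layers are too deep to disturb the interface much. The thermostat alters spreading dynamics but should leave equilibrium alone. Real (100) and (110) surfaces can reconstruct, which limits us to claims about ideal facets without invalidating them.

QEq worries us more. We want it to supply local polarization, but it normally enforces neutrality only over the whole cell, so it also lets charge flow freely between gold and water, even without contact. The droplet and slab could acquire opposite net charges, adding an artificial attraction that depends on their sizes and on the facet. That could lower the angles or reorder them. A tight tolerance only converges the same artifact, and three starts would all reproduce it. The published parameters may have absorbed some of this, but a fit to small adsorbed clusters would not guarantee sensible behavior for 3,000 waters. We are confident the transfer is allowed, but unsure how much it matters.

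Before launching all nine runs, we will take one short run per facet, sum the charge on the water, and recompute the adhesion energy on those frames with gold and water each constrained to neutrality, using an external charge solve if necessary. If the shift is small compared with the differences between facets, we proceed and rank whichever angles plateau. If it is comparable, the ranking depends on the charge model and should not become our coating baseline.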